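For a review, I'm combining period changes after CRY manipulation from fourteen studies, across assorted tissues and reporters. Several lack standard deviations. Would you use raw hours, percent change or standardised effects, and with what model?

I'd use raw hours, as treated minus matched control, in a multilevel random-effects model. Period has the same meaningful unit in every study. Percent change adds little when baselines are near 24 hours, though it is a useful check if they vary widely. Standardised effects would mislead, because the same shift looks much larger in a more precise assay.

Separate the manipulations before pooling. Cry1 loss shortens period, Cry2 loss lengthens it, and stabilisers generally lengthen it, so an overall mean could cancel real effects. Report arrhythmic conditions separately, since they have no period. Where a group has only two or three studies, I'd just show the individual estimates.

Fit by REML with effects nested within studies, for example using rma.mv in metafor, and account for the covariance when comparisons share a control. Use small-sample robust intervals, such as CR2 in clubSandwich. If each study contributes only one effect, ordinary random effects with Hartung-Knapp intervals will do. Fourteen studies will support about one moderator, so choose it beforehand and treat other tissue or reporter patterns as descriptive.

Code PER2::LUC separately from promoter reporters, because it modifies a CRY binding partner and SCN carrying it may lengthen less with added CRY1. The cause is uncertain and this may not apply to other tissues or manipulations, so just check whether omitting those studies shifts your estimates, where numbers allow.

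For the missing SDs, recover what you can from standard errors, confidence intervals, exact p values or error bars using WebPlotDigitizer, and email the authors. Impute the rest from the pooled SDs of similar preparations, then rerun with those values halved, doubled and with the studies excluded. If most variances remain unavailable, report the median and range of the study effects instead.

Check what n means in every paper as you extract it. Cells, dishes and animals are often counted interchangeably, and a study counting hundreds of cells from two mice will get too much weight. Use independent animals or experiments wherever possible.

For the main figure, I'd draw a forest plot grouped by manipulation, with tissue and reporter labelled, imputed values marked and prediction intervals for the larger groups.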